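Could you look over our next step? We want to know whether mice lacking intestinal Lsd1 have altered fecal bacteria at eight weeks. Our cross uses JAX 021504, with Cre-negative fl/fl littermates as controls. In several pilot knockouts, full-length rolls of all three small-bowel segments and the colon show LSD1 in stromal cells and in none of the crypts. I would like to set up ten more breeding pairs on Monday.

Set up the pairs with the line you have. Changing drivers is warranted when Cre leaves LSD1-positive patches, as the constitutive Robine line tends to, because that tissue may conceal effects on the whole animal. Labs do not all see the same behavior, which makes local staining the test, and yours shows complete loss with a working stromal control.

Collect pellets at eight weeks and run your normal community comparison, accounting for cage and litter. Weigh pups from two weeks, watch for diarrhea, and include LSD1 in the routine endpoint histology.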